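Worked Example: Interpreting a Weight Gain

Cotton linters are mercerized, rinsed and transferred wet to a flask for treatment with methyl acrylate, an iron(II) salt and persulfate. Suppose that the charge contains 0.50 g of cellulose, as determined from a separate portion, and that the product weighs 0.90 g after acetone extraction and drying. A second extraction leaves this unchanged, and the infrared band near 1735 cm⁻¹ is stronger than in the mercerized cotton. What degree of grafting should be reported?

The ordinary calculation applies. Divide the gain by the starting dry mass and multiply by 100, giving 100 × (0.90 − 0.50) / 0.50, or 80%. When fiber is dried after mercerization and reacted without a day's soak, poor swelling can make it seem unreactive. These linters went directly from rinsing to reaction, so that concern does not arise and no repeat with a soak is needed. The stable mass indicates that loose polymer has been removed, and the stronger ester band supports grafting. Report the value as calculated.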